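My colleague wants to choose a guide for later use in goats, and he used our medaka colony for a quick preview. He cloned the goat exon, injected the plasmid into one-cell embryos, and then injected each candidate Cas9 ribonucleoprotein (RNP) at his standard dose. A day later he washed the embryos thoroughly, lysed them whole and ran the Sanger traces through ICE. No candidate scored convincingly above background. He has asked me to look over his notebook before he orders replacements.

I would postpone the order, because his lysate included the cytoplasm. Plasmid there probably escapes editing, and washing cannot remove it. Observed editing then equals nuclear editing multiplied by the nuclear fraction of amplifiable plasmid, so good guides can disappear into the background.

The essential change is to purify nuclei. This recipe has limited support in zebrafish and is untested in medaka, so its doses and timing are starting points.

1. Inject 10 pg of plasmid into the one-cell cytoplasm. Deliver RNP separately to prevent cutting in the needle, using twice the genomic dose. Zebrafish receive about 3 fmol in the yolk, but medaka are normally injected in the cytoplasm.
2. Dechorionate 20 embryos at 24 hours. Work ice-cold through step 4, centrifuging at 4°C. Wash three times in 1 mL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.
3. Homogenize with a micropestle in 20 µL of that buffer. Spin at 10,000 × g for 8 minutes and save the supernatant separately.
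4. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat once with the pellet.
5. Bring the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Incubate at 55°C for 2–3 hours, mixing occasionally, then at 95°C for 10 minutes.
6. Amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL PCR. Analyze with TIDE, since ICE can miss rare indels.

He should also clone a medaka target with a proven guide and measure plasmid and chromosome from the same nuclei. Somewhat lower plasmid editing is expected, whereas editing only in the chromosome suggests cytoplasmic carryover or insufficient RNP. The saved supernatant will show whether fractionation helped. His scores will give only a relative ranking at equal doses, and he should reduce the dose if every guide saturates.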